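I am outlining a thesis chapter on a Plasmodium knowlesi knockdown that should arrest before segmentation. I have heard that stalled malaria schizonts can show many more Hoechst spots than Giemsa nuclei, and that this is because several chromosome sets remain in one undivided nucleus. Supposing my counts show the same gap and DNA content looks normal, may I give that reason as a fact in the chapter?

No, although it is the likely reason, since Plasmodium separates its chromosomes inside an intact envelope. Giemsa could also blur crowded, separate nuclei together, and the two methods differ in preparation and imaging. The gap itself is known in the P. berghei pbsip2 conditional knockout, so check it in your species, confirming that the stains agree in segmented controls.

A firm statement needs an envelope marker or electron microscopy showing several DNA masses within one envelope. Until then, present the two counts separately and write "likely chromosome segregation without the final nuclear division."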